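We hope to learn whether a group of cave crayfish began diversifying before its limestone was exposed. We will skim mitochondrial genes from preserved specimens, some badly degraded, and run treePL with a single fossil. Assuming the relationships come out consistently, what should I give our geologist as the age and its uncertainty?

Give her a range across analyses, because consistent relationships do not establish a consistent date. With incomplete mitochondrial genes, stricter sample filtering makes at least one plant family's treePL crown about 30% younger while barely altering its backbone. Crayfish need their own check.

Re-date using specimens with at least 15%, 50% and 80% of the genes. On one fixed tree, test codon-aware against standard alignment, then smoothing, then fossil limits. Send her every age with its bootstrap interval, and compare that entire range with the limestone's exposure date.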